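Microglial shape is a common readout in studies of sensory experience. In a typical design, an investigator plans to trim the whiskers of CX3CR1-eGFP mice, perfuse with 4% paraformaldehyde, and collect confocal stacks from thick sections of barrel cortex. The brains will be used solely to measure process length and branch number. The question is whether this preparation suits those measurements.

Paraformaldehyde perfusion is the standard way to preserve fluorescent cells, and its drawback is that RNA recovery and quality usually suffer. That matters when eGFP cells are to be laser-captured for sequencing, where unfixed, sucrose-treated brain deserves a pilot first. Here no RNA will be extracted, so the drawback costs nothing. The measurement depends on fine processes keeping their shape through sectioning and mounting, which fixation provides. The investigator should perfuse with paraformaldehyde as intended, post-fix all brains for the same time, and image them with matched settings.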